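Some short human microRNAs match transcribed ribosomal DNA (rDNA) as well as their annotated genes. Both miR-1275 and miR-4466 are annotated on chromosome 6, yet also match the rDNA repeats, which number in the hundreds. Older assemblies such as hg38 omit most rDNA, so they can hide a candidate source when you plan a knockout or assign reads to a locus.

**Do the repeats supply the mature microRNA?**

Possibly, but transcription alone does not prove it. The rDNA signals could instead be paused transcripts or quickly degraded fragments. Results differ between labs, and the rDNA origin of mature miR-1275 is disputed: in MCF-7 breast cancer cells, sequence-confirmed deletion of its annotated gene abolishes its RT-qPCR signal and raises expression of a target. Check your own cells.

**How do I find candidate sources?**

Search a complete assembly, such as hs1, with the mature sequence. Realign raw reads to both rDNA and the annotated locus, with rRNA filters off and multimapping reads retained. In nascent RNA data, look for transcript ends matching the microRNA. This approach finds candidates, but has not been compared with alternatives.

Only reads extending beyond the shared sequence distinguish loci. Around miR-663, such reads from protein-bound RNA overwhelmingly favour rDNA, without proving mature microRNA production.

**How do I check a knockout?**

If your microRNA has additional matches, compare mature RNA by RT-qPCR in parental cells and at least two sequence-confirmed clones lacking every copy of the annotated gene. Include a spike-in and a target-free blank. Parental signal must clearly exceed the blank.

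If knockout signal falls to the blank, treat the annotated gene as the main source in those cells. If signal remains, sequence small RNAs, keeping reads down to 16 nucleotides, because RT-qPCR can also detect longer fragments. Persistence does not identify the source.

**How far does this hold?**

The rDNA stretch matching miR-1275 is transcribed in several human cell lines and in chimpanzee and macaque T cells. The stretch matching miR-4466 is transcribed in cultured human cells, but the source of mature miR-4466 remains uncertain.

**When is deleting the annotated gene enough?**

It is the right approach for a microRNA with one full-length match in a complete assembly and locus-specific precursor reads. However many matches you find, measure the mature RNA afterwards. If it disappears, use the knockout. If much remains, do not call the clones null, and test the other candidates before naming a source.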